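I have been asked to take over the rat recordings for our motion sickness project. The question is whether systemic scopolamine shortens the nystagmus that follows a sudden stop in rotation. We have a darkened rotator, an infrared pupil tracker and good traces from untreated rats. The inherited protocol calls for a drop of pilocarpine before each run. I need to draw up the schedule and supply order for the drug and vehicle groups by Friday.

What will scopolamine do to the thing I am tracking? It will block the muscarinic receptors on the iris sphincter and widen the pupil. Pilocarpine needs those same receptors, so good traces from untreated rats offer no reassurance. More pilocarpine, or carbachol, would meet the same obstacle and invite side effects.

That leaves the dilator, which runs on noradrenaline. Brimonidine reduces its release through alpha-2 receptors. I'll order brimonidine 0.2%/timolol 0.5% and use it alongside pilocarpine. Vehicle runs and baselines must get both too, or I will have changed two things at once.

My basis is only reported experience in mice at 0.3 mg/kg scopolamine. I can't assume it transfers to rats or higher doses, or say what each ingredient contributes. I'll therefore first compare pupil sizes with and without the addition in scopolamine-treated rats, lights off.

My provisional recipe is 1–2 μL of brimonidine/timolol on the filmed eye at injection, then 1–2 μL of 1–2% pilocarpine at five minutes, wicking after each. Recording starts at about 20 minutes and should end by 90. I'll adjust to the smallest dose that holds the track to the end.

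Drowsiness from brimonidine could weaken nystagmus and imitate the effect we want to measure. Timolol could also slow the heart. I'll note alertness and temperature, and test the combination against plain pilocarpine in saline-injected rats.

Pupils may remain unequal between groups, so diameter goes into both the log and the calibration. I'll also run sinusoidal rotations and divide eye amplitude by table amplitude, checking controls against our own rat values. In mice, scopolamine can roughly halve that gain, so a weak response should send me to the video before I blame the tracker. Responses can also fade with retesting, which means identical run order and timing for both groups.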